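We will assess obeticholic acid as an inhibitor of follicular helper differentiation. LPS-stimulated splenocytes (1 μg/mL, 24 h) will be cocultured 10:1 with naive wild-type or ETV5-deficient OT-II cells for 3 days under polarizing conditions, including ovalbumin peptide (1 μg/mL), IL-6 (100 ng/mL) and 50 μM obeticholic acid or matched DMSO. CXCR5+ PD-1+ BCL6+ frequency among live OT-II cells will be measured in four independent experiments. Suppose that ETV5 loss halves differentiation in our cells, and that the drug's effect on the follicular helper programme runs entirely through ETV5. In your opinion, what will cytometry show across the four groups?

Let's draw four boxes and set wild-type cells with DMSO at 100. Our first assumption puts ETV5-deficient cells with DMSO at 50. Our second says that the drug needs ETV5 to affect the programme, so it can remove some or all of the ETV5-dependent half, but has nothing to act on in the deficient T cells.

Now we should ask whether the coculture offers a way around that logic. The splenocytes outnumber our T cells tenfold, retain their own ETV5 and also see the drug. Could weaker presentation or cytokine output lower differentiation in both genotypes? It could in principle, but we have already activated them with LPS, and we supply processed peptide and abundant IL-6. A general, ETV5-independent loss of help is excluded by our premise, while an effect through splenocyte ETV5 would have to be strong enough to matter despite those supplements. We have no particular reason to expect that.

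We should also consider that 50 μM is a substantial concentration of a hydrophobic bile acid derivative. It is well below the concentrations at which detergent action is expected, though, and serum binding lowers the free amount. Because we measure a frequency among live OT-II cells, modest uniform cell loss would change little. Toxicity would have to remove follicular helpers selectively or markedly stall activation, and live OT-II counts from the same tubes would help reveal that.

So we expect the highest CXCR5+ PD-1+ BCL6+ frequency in wild-type cells with DMSO, and a fall with obeticholic acid towards half that value, reaching it only if ETV5 inhibition is complete. Both deficient groups should sit at about half, with no appreciable drug effect. For illustration, if the wild-type control gave 20%, treated wild-type cells would lie between 10% and 20%, and both deficient groups would be near 10%.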